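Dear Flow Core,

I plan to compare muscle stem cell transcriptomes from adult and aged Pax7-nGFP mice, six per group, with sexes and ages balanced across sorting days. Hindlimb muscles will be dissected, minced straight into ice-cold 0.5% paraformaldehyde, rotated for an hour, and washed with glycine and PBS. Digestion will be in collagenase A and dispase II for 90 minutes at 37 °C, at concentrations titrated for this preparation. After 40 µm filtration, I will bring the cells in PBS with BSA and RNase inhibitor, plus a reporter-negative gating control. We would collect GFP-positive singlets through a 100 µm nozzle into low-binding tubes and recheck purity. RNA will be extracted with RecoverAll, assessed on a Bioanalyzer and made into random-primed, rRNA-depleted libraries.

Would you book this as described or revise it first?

The main threat to this comparison is that a quiescent muscle stem cell treats isolation as an injury. Torn from its fibre and held in enzymes at 37 °C for 90 minutes, a living cell would induce stress genes and lose quiescence transcripts, perhaps differently with age. Your cells, however, meet cold paraformaldehyde as the muscle is minced. Chilling slows their response while fixative enters the small fragments, so transcription should have stopped well before the warm digestion. Glycine and washing then limit further crosslinking.

Fixed tissue is harder to digest, and collagen-rich aged muscle may release fewer cells. Some recovery bias is possible with any dissociation, but your fixation is light and the enzymes have been titrated for this preparation, so I see no reason to alter either. During digestion and the wait for sorting, fixed cells cannot replace damaged RNA. Fixation also restrains endogenous nucleases, though, and you have RNase inhibitor in the sorting buffer and a Bioanalyzer check afterwards.

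At the sorter, the concern is that fixation could dim GFP while aged tissue contributes more autofluorescence. Nuclear GFP generally survives 0.5% paraformaldehyde well, and your reporter-negative control, singlet gate and purity recheck should expose poor separation. A viability dye would add little because every cell is already fixed. The 40 µm filter and 100 µm nozzle comfortably suit cells this small.

Finally, crosslinked RNA would be poorly recovered by ordinary lysis, and fragmentation would bias poly(A) selection. RecoverAll uses protease and heat to release RNA from fixed material, while random priming with rRNA depletion tolerates shorter fragments. A modest integrity score would therefore not by itself mean that a sample had failed.

I would book this as described. I am fairly confident that the risk of mistaking an isolation response for an ageing effect is low, because the cells are fixed before the step most likely to activate them, and the later steps all suit fixed material.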